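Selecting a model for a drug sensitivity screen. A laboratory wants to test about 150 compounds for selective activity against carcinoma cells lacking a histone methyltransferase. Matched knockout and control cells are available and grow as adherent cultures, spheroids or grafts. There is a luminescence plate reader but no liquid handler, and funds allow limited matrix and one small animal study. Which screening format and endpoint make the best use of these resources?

Screen adherent cells in 96-well plates with an ATP luminescence endpoint such as CellTiter-Glo, which is manageable with a multichannel pipette.

1. Choose seeding densities that keep both lines subconfluent, usually 500 to 2,000 cells per well.
2. Test 0.1, 1 and 10 µM for about four days in two independent runs, roughly 36 plates without edge wells. Include DMSO and kill controls, and allow epigenetic compounds at least seven days.
3. Take a day-zero reading and compare growth-rate-corrected responses, since unequal growth can mimic selectivity.
4. Confirm about ten hits with full dose curves in an independent knockout or rescued line, then in spheroids. Reserve grafts for the best compound.

Monolayers can hide selectivity, such as BET inhibitor sensitivity in Ezh2-null lung adenocarcinoma. Your model may differ, so first pilot a few likely compounds on plastic and in matrix with equal exposure times. If selectivity or the knockout phenotype appears only in 3D, screen spheroids instead, using ultra-low-attachment plates and minimal matrix.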